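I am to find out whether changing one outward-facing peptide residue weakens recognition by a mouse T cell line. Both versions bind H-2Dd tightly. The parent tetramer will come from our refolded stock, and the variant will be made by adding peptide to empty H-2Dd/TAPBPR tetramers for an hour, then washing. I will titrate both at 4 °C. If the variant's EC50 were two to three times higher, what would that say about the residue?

Two things differ between these reagents, and one is that only the variant has to displace a bound protein before it becomes usable. Where such a step is sluggish, nominal concentration overstates active concentration. Rinsing won't help, since the unfinished complexes are retained with the finished ones. A manufacturing shortfall then passes for weaker binding.

All of that handicap falls on the variant, so I could announce a receptor contact where none exists. Peptide enters chaperoned H-2Dd slowly even when its affinity is high. At one hour TAPBPR is still aboard, and that alone raises the EC50 about 2.5-fold, the very shift I'd be interpreting. The result would say nothing reliable about the residue.

Nor can I keep the refolded parent as the comparator, because even fully exchanged H-2Dd can trail refolded material two- to threefold, possibly through aggregation of empty molecules.

I'll make both tetramers from one batch of empty complex, each with a tenfold molar excess of its peptide, overnight at 4 °C. After separate washes, they go on SDS-PAGE beside a no-peptide control. I'll compare their titrations only when neither lane shows TAPBPR at 45–50 kDa.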